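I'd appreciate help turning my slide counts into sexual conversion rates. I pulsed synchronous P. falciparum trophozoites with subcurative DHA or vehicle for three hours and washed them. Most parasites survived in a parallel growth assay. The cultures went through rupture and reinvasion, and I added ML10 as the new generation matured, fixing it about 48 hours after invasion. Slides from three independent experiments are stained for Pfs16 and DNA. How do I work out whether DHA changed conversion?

Counts like these arise when treated parasites finish their cycle and their progeny invade fresh red cells. Some progeny develop as early gametocytes and express Pfs16, while the rest become schizonts. ML10 stops those schizonts from bursting, so both groups remain on the slide to be counted.

Pfs16 can mislead when rings receive DHA and are stained within that same cycle, because positivity may then rise without additional gametocytes developing. Your cultures reinvaded before you fixed them. You are scoring the generation after exposure, for which Pfs16 is a reasonable measure of conversion, so proceed with the standard analysis.

1. Code the slides so that the scorer does not know the treatment. Set a positivity threshold using your antibody controls, and apply it equally to both arms.
2. Choose fields without looking at the Pfs16 channel. Identify infected cells by their DNA stain, counting each schizont as one parasite however many nuclei it contains. Use one consistent rule to exclude debris and dead remnants.
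3. Score each parasite as positive or negative. Aim for several hundred per sample, and count more if positives are scarce, since their number largely determines precision.
4. Calculate percentage conversion as 100 × Pfs16-positive parasites / all parasites scored. Do this separately for each arm of each experiment.
5. Divide each DHA rate by its matched vehicle rate. Summarise the three ratios with their geometric mean and a confidence interval calculated on the log scale. The independent experiments are your replicates.
6. Report the individual rates, the ratios and survival, stating the stage treated and the time of fixation.

A ratio convincingly above one supports increased conversion in the cycle following trophozoite exposure, and you should word the conclusion with that stage and timing. The slides you already have are sufficient for this analysis.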